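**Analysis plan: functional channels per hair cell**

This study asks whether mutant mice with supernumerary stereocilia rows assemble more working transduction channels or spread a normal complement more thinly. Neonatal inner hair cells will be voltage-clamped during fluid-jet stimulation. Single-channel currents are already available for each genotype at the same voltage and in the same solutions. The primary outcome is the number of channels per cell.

Channel number will be calculated as N = Imax/i, where i is the single-channel current. Any shortfall in Imax passes directly into N and could falsely favour a normal complement. A sinusoid alone is inadequate because gentle drive may leave crowded rows understimulated, whereas forceful drive can separate them.

Each cell will therefore receive two matching bursts, at an amplitude that preserves cohesion, with an intervening excitatory step. Timing will be fixed after pilots. The step will provisionally last 100 ms, begin at one quarter of peak drive, and rise cautiously until the second response levels off.

We will tabulate both mean peak-to-peak currents and their ratio, second over first. Ratios exceeding one, but not in step-free controls, will be read as evidence of incomplete recruitment by the sinusoid. The largest reproducible current will serve as Imax. Sweeps following row separation or persistent current loss will be excluded, and unsaturated cells will yield minimum counts.

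Because the procedure has little validation, no fixed correction factor will be assumed. A higher count will not establish which rows contain the channels.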